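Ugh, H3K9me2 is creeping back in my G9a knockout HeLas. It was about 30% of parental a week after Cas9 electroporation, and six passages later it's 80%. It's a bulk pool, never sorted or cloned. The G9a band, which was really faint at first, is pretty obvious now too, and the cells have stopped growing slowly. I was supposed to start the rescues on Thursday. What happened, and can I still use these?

Almost certainly, cells that kept functional G9a have overgrown the knockouts. Your pool contained some unedited cells or in-frame edits, and they had a growth advantage. The returning band, recovering H3K9me2 and faster growth all fit. Compensation by GLP wouldn't bring the G9a band back.

I wouldn't use these on Thursday, because you have little window left and further drift would look like rescue. To confirm, sequence across the cut site and run ICE or TIDE, comparing with early DNA if you have it. H3K9me2 immunofluorescence will show roughly how many knockout cells remain.

Thaw your earliest vial, or electroporate again with two or three guides, ideally targeting the SET domain so in-frame edits also tend to kill activity. Seed single cells into two or three 96-well plates within a few days. Keep the small, slow colonies, since those are likeliest to be null. Validate two or three clones by sequencing, G9a blot and H3K9me2, and freeze them early. Allow four to six weeks.

If you need data sooner, transduce a fresh pool a few days after editing and read it within about a week, alongside matched vector and catalytically dead controls. Make the rescue constructs guide-resistant, and use Thursday to check their expression in the current cells.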